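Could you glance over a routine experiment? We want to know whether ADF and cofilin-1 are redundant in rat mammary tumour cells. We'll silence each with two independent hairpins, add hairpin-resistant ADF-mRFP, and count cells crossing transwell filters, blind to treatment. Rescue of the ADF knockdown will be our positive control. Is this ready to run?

Your only version of ADF carries a passenger, and passengers can change a molecule's contacts while routine checks look fine. NMR workers meet this when a reference label restricts a protein's flexible arm, probably by docking on its surface, though the mass is correct.

Your mRFP might spare enough function for ADF's usual work but too little for cofilin's, so you would underestimate redundancy. In this very assay, the fusion can pass self-rescue and fail a cross-rescue that native ADF passes.

Before starting, add untagged, hairpin-resistant ADF and cofilin-1, with fluorescence expressed separately. Put each into both knockdowns, compare with unrescued and control cells, and check levels by immunoblot. Claim that ADF cannot substitute only if the untagged form also fails, despite adequate expression and self-rescue, while cofilin-1 works.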